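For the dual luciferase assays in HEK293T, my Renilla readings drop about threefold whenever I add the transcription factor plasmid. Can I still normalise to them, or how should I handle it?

Not as they stand, because a threefold Renilla drop inflates your ratios threefold. The usual cause is promoter competition or squelching, followed by toxicity or the factor repressing the Renilla promoter.

Keep total DNA constant with the matching empty vector, and titrate the factor from about 1 to 50 ng per 96-well plate well, choosing a dose that leaves Renilla steady. Check viability or total protein alongside. If that falls too, lower the dose or harvest at 24 hours. If the cells are fine, try another Renilla promoter, such as PGK in place of TK.

If Renilla still moves, normalise firefly to total protein across at least three independent transfections. Either way, inspect the raw firefly values and include a reporter with the binding sites mutated, which shows whether the effect is specific.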